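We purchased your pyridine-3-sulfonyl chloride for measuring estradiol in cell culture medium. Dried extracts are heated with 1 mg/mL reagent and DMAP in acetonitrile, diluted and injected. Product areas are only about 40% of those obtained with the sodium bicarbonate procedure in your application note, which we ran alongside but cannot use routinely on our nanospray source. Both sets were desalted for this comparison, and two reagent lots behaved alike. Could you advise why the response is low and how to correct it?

The likeliest cause is incomplete derivatization with DMAP, and we recommend replacing it with quinuclidine, which can match the buffer without sodium. It is a stronger base and may generate the reactive phenoxide more effectively. Two matching lots make a reagent fault unlikely.

We suggest these checks, in order:

1. Measure the estradiol remaining after each procedure, using a concentrated standard and LC-UV or negative ion MS. Substantial residue with DMAP confirms low conversion.
2. If conversion is low, use quinuclidine free base in acetonitrile, initially 2 mg/mL, enough to neutralize the HCl released and any reagent hydrochloride. Add an equal volume of freshly dissolved reagent last and compare 15, 30 and 60 minutes at 60 °C. Use dry solvent and thoroughly dried extracts, because water consumes the reagent. These are starting conditions, so adjust base and time until absolute product areas match the bicarbonate procedure, desalting both sets identically.
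3. If conversion is complete, spike finished derivative into both reaction blanks, before and after desalting. A low signal in both DMAP spikes indicates suppression by residual DMAP, which washing the cartridge with 0.1% formic acid should reduce. Loss only in the earlier spike indicates breakthrough, so dilute to about 10% acetonitrile before loading.

The most dependable fallback is to keep the bicarbonate reaction, extract the product into MTBE, wash with water, dry and reconstitute. With a trap column, very little sodium should reach your emitter. Avoid substituting ammonium bicarbonate, because ammonia consumes sulfonyl chlorides.

Whichever route you choose, add labelled estradiol before extraction, and use medium without phenol red if possible, as it can compete for reagent.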